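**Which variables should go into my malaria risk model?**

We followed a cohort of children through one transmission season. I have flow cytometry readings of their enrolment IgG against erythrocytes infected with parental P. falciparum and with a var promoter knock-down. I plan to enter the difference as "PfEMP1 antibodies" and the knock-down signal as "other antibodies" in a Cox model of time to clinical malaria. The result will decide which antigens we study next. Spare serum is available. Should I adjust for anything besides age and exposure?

**Best answer**

That model could credit other antigens with protection that belongs to PfEMP1. The knock-down seems to retain some PfEMP1, so perhaps half of your "other antibodies" signal is mislabelled. Adjusting for age and exposure will not repair this.

Remeasure the baseline first, ideally on a matched SBP1 knockout, in which PfEMP1 fails to reach the surface. Otherwise, give intact knock-down cells 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, add inhibitor and wash. Keep the dose low, since RIFINs reportedly withstand it but are cut at 1 mg/mL.

Stain these cells (T) alongside mock-treated parental (P) and knock-down (K) cells, and subtract uninfected-cell and naive-serum backgrounds. **Enter P − T and T as your predictors**, keeping your original pair as a sensitivity analysis.

Support for this correction is limited, so look for a plateau across 0, 5 and 10 µg/mL and blot for RIFIN and STEVOR survival. It will not work for trypsin-resistant PfEMP1. Even if T predicts protection, it pools all remaining targets and cannot identify one to pursue.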